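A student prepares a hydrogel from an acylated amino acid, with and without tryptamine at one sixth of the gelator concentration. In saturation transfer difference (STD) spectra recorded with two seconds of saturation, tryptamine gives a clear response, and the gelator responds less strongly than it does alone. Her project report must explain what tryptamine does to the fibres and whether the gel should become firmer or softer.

**1. Do these spectra predict a softer gel?**

No. That prediction assumes competition for a fixed set of sites, but fibres can grow by taking in additives, including bulky ones that visibly exchange. Gelator STD can drop because more gelator is dissolved or because tighter binding slows its release. Firmer, unchanged and softer gels are all possible.

**2. What should she measure?**

She should first locate each component, using a control with equal gelator concentration. Once intensities plateau, fully relaxed proton spectra against a coaxial standard give the dissolved amounts. Rigid material is invisible, so solid fraction = 1 − visible concentration/total concentration.

Next she needs carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which detect rigid material. The gels must stay wet, because drying precipitates solutes. Broad tryptamine peaks suggest incorporation, whereas sharp peaks matching the pure additive, with extra powder diffraction reflections, indicate separate crystals.

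Finally, she should saturate only the network, for example at 0 ppm against a 40 ppm reference, for 0.25–6 seconds. She calculates STD = (I₀ − Isat)/I₀, fits STD(t) = STDmax[1 − exp(−kt)] and compares initial slopes, STDmax × k, to limit relaxation and rebinding bias.

**3. How does she reach and check a verdict?**

Additive STD with broad CP/MAS peaks supports incorporation, and stiffening is plausible if more gelator is also solid. Weak STD without those peaks suggests surface contact, perhaps leaving stiffness unchanged. An additive showing neither probably stays dissolved. If dissolved gelator rises, she should expect softening and follow gelation kinetics.

On heating, an incorporated, exchanging additive has proton T₁ values that track the gelator's and diverge on melting. Strong negative nuclear Overhauser effects between the two also support association. STD misses very slow exchange, and these patterns rest on narrow evidence, so she should confirm by rheology, treating differences near 10% as possible noise.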